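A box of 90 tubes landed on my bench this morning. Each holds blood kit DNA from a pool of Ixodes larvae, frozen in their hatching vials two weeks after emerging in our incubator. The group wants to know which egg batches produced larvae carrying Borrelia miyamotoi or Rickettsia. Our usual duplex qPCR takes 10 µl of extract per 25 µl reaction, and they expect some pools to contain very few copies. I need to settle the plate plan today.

These larvae were frozen in the vials where they hatched, so none has ever been on a host. That settles my one worry about loading 10 µl.

With ticks removed from animals, even flat ones, a blood kit can leave inhibition that wipes out one or both targets in some extracts while the rest look normal. For those I would use 2 µl and validate it by counting spike failures per target across dozens of extracts. But that trouble seems tied to attachment, and unfed laboratory-bred ticks generally tolerate the larger volume. Dropping to 2 µl here would sample a fifth as much DNA from pools that may have little to spare.

I will run the usual 10 µl in duplicate, with extraction blanks, no-template wells and positive controls for both organisms, and score the pools normally. Labs do not all agree about tick inhibition, and if I want reassurance about our reagents, I can compare spiked extracts with a spike-only well on the same plate. The standard plan stands.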